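How can a neutrophil vanish from a count without leaving the tube? Some blood analysers recognise these white cells by an enzyme, myeloperoxidase. Even gentle isolation makes them release it, so some stain weakly and are recorded as monocytes. In general, when a procedure strips cells of their identifying signal, those most affected land in the wrong category.

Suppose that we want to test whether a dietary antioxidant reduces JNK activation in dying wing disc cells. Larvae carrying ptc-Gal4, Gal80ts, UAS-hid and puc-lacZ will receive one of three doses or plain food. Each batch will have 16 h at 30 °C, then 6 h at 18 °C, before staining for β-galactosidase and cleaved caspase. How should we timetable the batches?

Here again, the procedure disturbs the very cells that it asks us to classify.

| Part | Blood count | Wing disc |
|---|---|---|
| Disturbance | Isolation | Prolonged hid expression |
| Signal | Myeloperoxidase | puc-lacZ |
| Reason for loss | Release | Probably apoptosis itself |
| Wrong category | Monocyte | Dying cell without JNK activity |

Dying cells will be faint even on plain food, so an effective antioxidant could appear to do nothing. The remedies differ, however. Neutrophils can be identified by other markers, whereas here the fading signal is the measurement, and must be caught while present.

Build the timetable around a 6 h pulse at 30 °C and 6 h of recovery at 18 °C, which shows the reporter in dying cells as well as survivors. The 16 h pulse misleadingly favours survivors, and dissecting directly after the short one shows little induction. For example, shift at 08:00, cool at 14:00 and dissect at 20:00, with every diet represented in each batch. Since these intervals are starting points, first confirm that dying cells are labelled on plain food.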